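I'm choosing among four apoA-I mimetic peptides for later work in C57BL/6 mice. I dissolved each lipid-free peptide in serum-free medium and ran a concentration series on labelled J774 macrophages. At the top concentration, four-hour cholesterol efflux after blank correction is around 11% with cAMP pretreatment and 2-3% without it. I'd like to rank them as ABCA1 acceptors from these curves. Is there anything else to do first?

Go ahead and rank them. An 11% total can mislead when the acceptor is apoB-depleted mouse serum, where mature HDL dominates and ABCA1 may contribute just 1 point or so. Your acceptors are lipid-free peptides without serum, and their severalfold response to cAMP supports the usual interpretation that most of the efflux runs through ABCA1. At each concentration, subtract untreated from treated efflux. Fit those differences against molar concentration, then compare the maximum efflux and half-maximal concentration of each peptide across independent runs.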